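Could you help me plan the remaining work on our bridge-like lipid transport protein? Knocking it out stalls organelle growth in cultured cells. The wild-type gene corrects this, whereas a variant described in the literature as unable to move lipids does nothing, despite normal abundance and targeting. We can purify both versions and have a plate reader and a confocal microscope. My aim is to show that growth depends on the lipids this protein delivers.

Your priority is to learn whether the variant still holds two membranes together. Losing that ability could prevent rescue and reduce bulk transfer while leaving targeting normal. Such defects have been reported for ATG2A transfer mutants, though the evidence is slight and its relevance in cells is unknown.

1. Search the original description for tethering measurements on precisely your variant, under conditions relevant to yours.

2. If they are missing, immobilise membranes on beads and image how well each purified protein recruits fluorescent liposomes. This is the decisive comparison, so use a concentration series that extends well below saturation. Include beads without added protein, especially with native vesicles, which can bind liposomes unaided.

3. Assay transfer with lipid composition, vesicle size and binding partners held the same. Make donors with 2% NBD-labelled and 2% rhodamine-labelled lipid, add unlabelled acceptors, and follow NBD dequenching. Divide the readings by the fluorescence after detergent solubilisation.

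4. If you read transfer on beads, allow for the amount of donor bound. Calculate R = (NBD signal − bleed-through) / rhodamine signal, and divide by R without protein. A result above one indicates dequenching beyond binding. If you score lipid remaining after a wash instead, verify that the tether comes off and confirm transfer by dequenching.

5. Let the tethering result set the conclusion. Normal tethering with loss of transfer and rescue supports your proposal. If tethering is weak, or you cannot test it, report that the altered residues serve a function beyond targeting, consistent with lipid delivery, but that defective tethering could also explain the stalled growth. More cell lines would not remove that ambiguity, and a tethering defect would not show that delivery is dispensable.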